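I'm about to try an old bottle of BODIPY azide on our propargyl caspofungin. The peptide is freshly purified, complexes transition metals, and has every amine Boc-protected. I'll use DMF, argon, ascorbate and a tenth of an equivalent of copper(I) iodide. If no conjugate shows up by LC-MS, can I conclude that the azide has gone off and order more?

Most people would ask about free amines interfering, but yours are all capped. Even so, your test partner is a metal binder, and it greatly outnumbers the catalyst. A partner like that can starve a reaction of metal and make a sound reagent look spoiled. The peptide's remaining hydroxyls and amides may do this to your copper, so you could discard good dye and fail again with the new bottle.

So no, you couldn't. Even with Boc on, caspofungin can refuse to click without a ligand, probably by holding the copper. It doesn't happen in everyone's hands, so check. Couple the azide to a simple alkyne, with and without peptide. Failure in both implicates the reagents or oxygen, while failure only with peptide suggests trapping. For the labeling itself, have 2,2′-bipyridine there from the beginning. I'd guess at 0.2 equivalents, premixed with 0.2 of copper iodide, plus 0.4 of ascorbate, and take an LC-MS sample after two hours.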